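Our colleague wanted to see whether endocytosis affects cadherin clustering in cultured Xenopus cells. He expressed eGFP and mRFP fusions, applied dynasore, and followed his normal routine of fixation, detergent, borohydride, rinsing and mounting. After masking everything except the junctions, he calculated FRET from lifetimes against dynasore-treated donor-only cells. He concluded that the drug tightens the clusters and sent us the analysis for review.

Reopen the unmasked images and look for light between cells, then compare treated and vehicle donor-only lifetimes. Dynasore is broadly fluorescent and can withstand every step he used, cutting eGFP's apparent lifetime by more than half. His reference cannot reliably compensate, because junctions of different brightness contain different proportions of drug photons. Persistence may vary with protocol, so he should also mount drug-treated untransfected cells and check that acceptor anisotropy drops in his FRET samples, as transfer predicts. If the drug adds substantial light, the claim needs retesting with dominant-negative dynamin.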